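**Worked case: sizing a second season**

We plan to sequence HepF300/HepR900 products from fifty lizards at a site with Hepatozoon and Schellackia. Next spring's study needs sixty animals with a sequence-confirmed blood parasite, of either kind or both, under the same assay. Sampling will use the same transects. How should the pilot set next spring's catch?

A single amplification of mixed templates can conceal those it recovers poorly, much as selecting RNA switches on a tether loses those that cannot dock. Indeed, these Hepatozoon primers favour Schellackia in mixed infections, so a clean Schellackia trace says nothing about Hepatozoon.

To spoil this calculation, though, the preference would have to move an animal from qualifying to not qualifying. Either parasite qualifies, and one is masked only when the other is being read. The count is unchanged.

Use the traces as they stand, without retesting. Divide sixty by the fraction of pilot animals yielding either sequence. If that were 0.6, plan on a hundred captures, plus the usual margin for sampling uncertainty.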